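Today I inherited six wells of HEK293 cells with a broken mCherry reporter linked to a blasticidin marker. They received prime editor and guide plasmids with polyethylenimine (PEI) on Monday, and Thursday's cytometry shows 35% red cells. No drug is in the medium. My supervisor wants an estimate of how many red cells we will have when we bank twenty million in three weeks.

The cells that get edited are generally those that took up the most DNA and PEI. That probably makes them die or pause while their neighbors divide, so I should expect the red share to slip, however permanent the repair. Promising seven million would be unwise.

With starting share p and a deficit of d doublings, I get p/[p + (1 − p)2^d]. One doubling leaves about 21%, or four million cells, and two leave about 12%. These are only scenarios, since the evidence is narrow and toxicity is an inference.

First, I'll run cytometry every third day until the curve flattens. That level times twenty million is my forecast, and that level divided by 35% is my retention. Any construct comparisons must use the same day.

Second, I'll sort red and nonred cells and rest them. Then I'll combine red cells 1:1 with nonred cells, and separately with the parental line, reading on days 3, 6, 9 and 12. If those hold while my original wells decline, delivery is the likely culprit.

Third, I'll keep sister cultures with and without blasticidin to see whether the reporter is being silenced.

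Fourth, I'll test low-toxicity reagents against PEI and pick whichever leaves the most red cells late on. I still expect some loss.

Fifth, if that isn't enough, I'll put the editor and guide on piggyBac, join puromycin resistance to the editor through P2A, and keep the drug on so that edits accumulate over weeks. I must swap the usual CMV promoter for CAG. Integrated CMV editors can do worse than transient ones, possibly through silencing. If a week of selection brings little red, I'll blot for the editor before touching the guide.

Finally, before any cloning, I'll treat that whole pool with excision-only transposase, because individual clones can resist removal. I'll counterselect against the transposon's thymidine kinase and use quantitative PCR to catch unexcised survivors.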